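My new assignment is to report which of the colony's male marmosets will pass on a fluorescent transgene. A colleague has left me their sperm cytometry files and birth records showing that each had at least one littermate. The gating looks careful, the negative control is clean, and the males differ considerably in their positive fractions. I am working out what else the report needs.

Clean gates cannot tell me whose sperm contain the gene. A non-carrier that shared fetal blood with a transgenic sibling can still produce glowing sperm. This is thinly documented, so no percentage gives me a dependable cutoff.

I'll request transgene PCR, with controls, on sperm and on skin fibroblasts depleted of blood cells through culture, freezing, thawing and at least five days of reculture. Two positives qualify a male, two negatives predict no transmission, and doubtful results require purified sperm. Any transmission forecast must wait until I have those genotypes.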